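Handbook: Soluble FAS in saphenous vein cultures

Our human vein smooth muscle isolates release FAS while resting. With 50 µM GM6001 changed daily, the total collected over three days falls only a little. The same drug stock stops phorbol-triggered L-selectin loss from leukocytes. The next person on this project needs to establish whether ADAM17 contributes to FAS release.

Run a stable ADAM17 knockdown and let it overrule the GM6001 result. Prolonged basal shedding can need ADAM17 yet respond poorly to this drug, and blocking rapid L-selectin loss does not show that FAS cleavage was blocked. The mismatch is thinly documented, so test two isolates with at least three biological replicates.

1. Transduce two different lentiviral shRNAs separately, using magnetic assistance and one infectious unit per cell. Include untransduced, empty-vector and non-targeting cultures to reveal handling effects.
2. After 48 hours, remove untransduced cells from the vector-treated cultures with puromycin for 48 hours (about 1.2 µg/ml, adjusted by kill curve). Rest them for another 48 hours.
3. Assay 72-hour medium, since cellular FAS may not reflect shedding. Blot ADAM17 on the first and last days to verify lasting depletion.
4. Report 1 − (knockdown ÷ non-targeting control), corrected for cell counts. Two concordant decreases implicate ADAM17, whereas disagreement or poor depletion settles nothing.
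5. Compare TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus, since ADAM17 predicts inhibition by TIMP-3 only. Track caspase-3, as depleted cells are especially vulnerable to TIMP-3.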